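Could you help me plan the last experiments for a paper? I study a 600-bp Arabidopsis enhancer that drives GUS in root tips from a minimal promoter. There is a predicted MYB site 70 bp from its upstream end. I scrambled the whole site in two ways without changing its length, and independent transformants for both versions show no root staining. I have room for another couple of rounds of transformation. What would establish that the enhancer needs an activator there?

Spend the first round finding out whether the enhancer works with that whole end removed. Your two scrambles argue against an accidentally created site, but each might leave a faulty protein complex that blocks the rest of the enhancer. A third could do exactly the same.

1. Make two nested truncations past the site and its neighbors, perhaps removing 110 and 160 bp, adjusted to your motif map. The deeper cut may lose unrelated inputs, which is why you want both. Simply excising the site could create another local defect.

2. Grow these beside the full enhancer and both scrambles. Count stained plants out of all independent transformants, and note where and how strongly each tissue stains.

3. Compare the two kinds of change. If the truncations also lose staining, you have support for activating input, with the caveat that they remove other sites. If either retains root-tip staining, the remainder can function without this input, and you should use the second round.

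4. In that round, flip about 50–80 bp spanning the site, once with the normal motif and once with a scramble. Build another pair with shifted breakpoints, since junctions can have effects of their own. Recovered staining in the flipped mutant points to local disruption, as long as the flipped normal version works.

5. Also mutate the neighboring sites, each alone and with your original scramble. Your activator may be real but needed mainly to counter an adjacent repressor, so that deleting both changes little. Stronger or recovered staining suggests this arrangement. Do this before giving up on the activator, especially if flipping rescues nothing.

The inversion test rests on narrow evidence from an animal enhancer, and I cannot tell you whether yours will respond, so rely on your side-by-side controls. Keep the paper's conclusion to the reporter unless you also edit the enhancer in its chromosomal position.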